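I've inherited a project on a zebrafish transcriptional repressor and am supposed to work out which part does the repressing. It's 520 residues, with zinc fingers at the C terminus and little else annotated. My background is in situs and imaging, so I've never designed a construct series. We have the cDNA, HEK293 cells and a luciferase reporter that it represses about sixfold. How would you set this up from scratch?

I'd fuse pieces of the protein to the Gal4 DNA-binding domain to find which is sufficient to repress, then delete that piece from the native protein to show it's necessary. Gal4 lets you test fragments that lack the zinc fingers.

1. Look at the AlphaFold model and align fish, frog, mouse and human orthologues. Short conserved patches in disordered regions are good candidates. Cut between these, avoiding predicted helices.
2. Get a Gal4 (residues 1 to 147) vector and a 5xUAS-TK-luciferase reporter. The TK promoter gives enough basal activity to see repression.
3. Make about six fusions, with Gal4 at the N terminus. If the fingers start near 400, try full length, 1 to 400, 1 to 160, 120 to 280, 240 to 400 and 390 to 520. Clone by Gibson assembly, include stop codons and sequence each plasmid.
4. In 24-well plates, start with 100 ng reporter, 50 ng fusion and 10 ng Renilla control per well. Read at 24 to 48 hours, using triplicate wells on three separate days.
5. Normalise to Renilla and compare with Gal4 alone, using Gal4-KRAB as a positive control. Watch the raw Renilla counts, since repressors can lower those too. Blot for Gal4, because an inactive fragment may simply be poorly expressed.
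6. Trim the best fragment to roughly 30 to 60 residues, delete that from the tagged full-length protein, and test it on your existing reporter. Confirm expression and nuclear localisation by staining.
7. A large deletion can disable an intact neighbouring region even when expression is normal, so cover that piece and both flanks with deletions of 10 to 25 residues, leaving no gaps. Use surface substitutions instead if it's a compact fold. Where a deletion abolishes repression, try scrambled or unrelated replacements of the same length. If repression returns, that stretch probably supplies spacing. If not, its sequence probably matters.

Pilot the full-length fusion with 5 to 100 ng of DNA first, and choose a dose below saturation so that partial effects show. Allow three to four months overall.

If no fragment works on Gal4, make progressive N-terminal deletions that retain the fingers and use your own reporter. If the fingers alone repress it, they may be competing with an activator for the site. If two regions repress independently, you'll probably need to delete both to lose the sixfold effect.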